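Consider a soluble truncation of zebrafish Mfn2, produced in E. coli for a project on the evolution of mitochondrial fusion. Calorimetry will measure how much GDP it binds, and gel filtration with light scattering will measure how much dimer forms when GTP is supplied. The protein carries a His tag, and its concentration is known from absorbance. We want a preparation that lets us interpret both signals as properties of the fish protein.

The customary purification keeps 400 mM salt and 5 mM Mg²⁺ throughout, but with human MFN2 this preserves host nucleotide and leaves most molecules paired.

Suppose a fraction f of sites stays occupied during titration. Binding heat comes from the remainder, so apparent stoichiometry is at most about 1 − f. Likewise, if a fraction d of the protein starts in dimers, GTP can recruit at most 1 − d. Both f and d must therefore approach zero.

The protein loads inside the bacterium. If released nucleotide is washed away, occupancy falls roughly as f = f₀ exp(−kt), where k is the release rate and t is time. Magnesium generally lowers k, as does persistent dimerization, which high salt plausibly weakens.

Hence we omit magnesium and use 1 M NaCl through lysis and Ni-NTA. We supply time by dialyzing overnight in magnesium-free 800 mM NaCl. Only at gel filtration do we introduce 5 mM MgCl₂ and 150 mM KCl.

This is established only for a human construct. For zebrafish, measure f by HPLC of denatured protein before and after adopting these buffers, measure d by light scattering, and confirm that the empty protein is stable.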